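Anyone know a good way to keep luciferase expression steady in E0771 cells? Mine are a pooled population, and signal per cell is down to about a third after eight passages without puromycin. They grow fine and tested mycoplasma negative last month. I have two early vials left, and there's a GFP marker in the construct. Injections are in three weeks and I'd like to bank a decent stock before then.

Put them back on puromycin, since low expressers are probably taking over or the construct is being silenced.

- Thaw one early vial now and keep the other frozen. After 48 hours, select for about a week, typically at 1 to 2 µg/mL, with parental cells alongside to confirm killing.
- Check GFP by flow. If many remain dim, sort a broad positive pool, which avoids clonal quirks. Sorting your current culture is also the backup if the thaw fails.
- Confirm luciferase per cell, retest for mycoplasma and bank 15 to 20 vials around week two.

Maintain selection until the last passage before injection, and use cells within about five passages of thawing. If signal later fades in C57BL/6 mice, consider immune rejection, as both reporters are immunogenic.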